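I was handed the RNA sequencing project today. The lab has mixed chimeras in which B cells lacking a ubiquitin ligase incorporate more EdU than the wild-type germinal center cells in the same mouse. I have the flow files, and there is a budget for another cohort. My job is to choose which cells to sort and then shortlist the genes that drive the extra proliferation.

Before hunting for genes, I need to establish whose proliferation changed. Competition could be suppressing the wild-type cells, and subtracting a control gap wouldn't reveal that. I'll make knockout:reference and wild-type-littermate:reference chimeras together, with identical reference marrow, allotypes, ratio, dose and immunization. Using each mouse's EdU-positive fractions, I'll estimate knockout minus littermate, and the difference between the two reference populations, with confidence intervals. The precedent is only one receptor, so either could move. I'll sort all four populations and compare expression the same way, or my shortlist could describe the neighbors' response.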